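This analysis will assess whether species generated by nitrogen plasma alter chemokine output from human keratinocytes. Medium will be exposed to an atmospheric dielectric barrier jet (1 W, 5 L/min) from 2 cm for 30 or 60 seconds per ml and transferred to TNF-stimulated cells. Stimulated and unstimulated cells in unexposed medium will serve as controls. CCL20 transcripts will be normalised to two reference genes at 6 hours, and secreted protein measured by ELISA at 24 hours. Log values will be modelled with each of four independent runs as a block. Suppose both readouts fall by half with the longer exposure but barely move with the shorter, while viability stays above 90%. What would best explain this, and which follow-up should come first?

Let's start with what reaches the cells. Because we transfer the medium, fields, ultraviolet light and short-lived radicals are gone, leaving products such as hydrogen peroxide, nitrite and oxidised medium components. Transcript and protein fall together while viability holds, so neither cell loss nor ELISA interference explains the pattern well.

Could it be heat? One watt for 60 seconds is 60 J, enough to warm 1 ml by roughly 14 °C if every joule stayed there. In practice, the gas carries most of that away and cools the liquid by evaporation, and the cells are never under the jet. We won't get near the temperatures needed to spoil medium in a minute.

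Could it be the gas flow? Five litres of dry nitrogen can remove roughly 0.1 ml of water at full saturation, and a few percent of the volume is more realistic. It also strips some oxygen and carbon dioxide, raising the pH. Our unexposed controls share none of this, but shallow medium re-equilibrates in the incubator early in the response. These small or passing changes are unlikely to halve both the 6-hour transcript and the protein accumulated over 24 hours.

Our best explanation is therefore that long-lived plasma products suppress TNF-driven CCL20 expression, with the shorter dose largely absorbed by scavengers in the medium and cells. We should first repeat the 60-second exposure with and without catalase added before transfer, including a discharge-off gas control and measuring peroxide, nitrite and pH. We expect gas alone to do little. Rescue by catalase, followed by mimicry with a matched peroxide dose, would identify peroxide, while no rescue would point us towards nitrogen-derived species or modified medium components.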